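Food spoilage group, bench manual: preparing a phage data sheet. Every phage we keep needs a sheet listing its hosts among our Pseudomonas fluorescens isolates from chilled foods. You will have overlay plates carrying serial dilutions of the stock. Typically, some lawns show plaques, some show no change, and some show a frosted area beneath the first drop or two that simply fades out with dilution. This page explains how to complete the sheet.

1. List isolates with plaques as hosts, since plaques demonstrate replication. Calculate plating efficiency for these alone.
2. Leave frosted-only isolates pending. Rejecting them can lose hosts on which infection spreads poorly through agar, while accepting them can mistake bacteriocin damage or abortive infection for phage growth.
3. Test each pending isolate in liquid, where progeny need not form a plaque. Add about 0.1 phage per cell during exponential growth, titre immediately, and shake for 24 hours at 25 °C. Heavier doses can hide an increase.
4. Run the isolate alone to expose resident phages, the phage alone as a baseline, and the phage with its propagation strain as a positive control.
5. Filter out bacteria and count on the propagation strain, which reliably shows plaques. Calculate log10(final/initial titre) for duplicates in two independent runs.
6. Write "host, broth assay only" for repeatable gains exceeding counting error and baseline change. Retest close calls, and otherwise write "no amplification detected under these conditions".
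7. Make no claim about suppressing spoilage bacteria, because that needs separate killing curves.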